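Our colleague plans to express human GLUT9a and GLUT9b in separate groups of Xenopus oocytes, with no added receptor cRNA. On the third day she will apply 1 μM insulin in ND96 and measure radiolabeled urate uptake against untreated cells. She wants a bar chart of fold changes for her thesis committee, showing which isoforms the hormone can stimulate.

Her chart would miss GLUT9a's capacity to respond. Insulin has no detectable effect on this isoform in ND96, with its 2 mM K⁺, yet roughly triples its uptake without K⁺, moving it ahead of GLUT9b in fold change. She should replace the KCl with equimolar NaCl for both treatment and uptake, and include untreated and water-injected controls. Because the swap leaves GLUT9b with the higher baseline, the chart needs absolute increments (treated minus untreated) beside the ratios. I recommend running the experiment without K⁺ and naming that buffer in the legend.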